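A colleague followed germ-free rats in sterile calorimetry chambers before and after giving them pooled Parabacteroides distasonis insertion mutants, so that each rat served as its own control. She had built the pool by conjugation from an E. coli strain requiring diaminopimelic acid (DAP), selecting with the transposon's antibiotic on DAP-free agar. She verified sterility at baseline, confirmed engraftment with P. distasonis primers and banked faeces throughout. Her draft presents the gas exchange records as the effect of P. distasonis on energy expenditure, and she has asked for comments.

The before-and-after comparison measures the effect of everything in the dose, which may include live E. coli. Because the donor usually shares the transposon's resistance, the selection relies on DAP starvation. Leftover DAP, cross-feeding or loss of the requirement could let some cells through, and an empty gut gives them little competition. Neither baseline sterility nor P. distasonis primers would expose this. Such carryover can occur, although its frequency and metabolic consequences are poorly known.

The banked faeces are the priority. She should profile them by shotgun sequencing, or at minimum by E. coli qPCR, alongside germ-free baseline pellets, extraction blanks and a sample spiked with donor. Any positive needs confirmation by donor-specific markers and culture, especially just after dosing, when dead cells can supply DNA. To obtain loads, she should divide each species' reads by its genome length, express that as a fraction of the sum across species, and multiply by the flow cytometry count of cells per gram.

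She should also plate the actual inoculum, after outgrowth, in air, where the recipient cannot grow. Colonies confined to DAP-supplemented plates suggest donor, while colonies on unsupplemented plates suggest an escapee or a different contaminant. Blank plates from N library cells give a 95% upper limit of roughly 3/N for the culturable donor fraction, but they do not excuse her from testing the rats. A contaminated pool needs a second, independent counterselection that spares the recipient, followed by fresh checks of purity and insertion diversity.

The draft can claim monocolonisation, with a detection limit, if only P. distasonis is found. If donor is found too, it should give both loads and describe a mixed exposure, and the main calorimetry findings should be reproduced with a pure culture. Without testing, it should refer to "rats given the library" and acknowledge that donor carryover remains possible.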